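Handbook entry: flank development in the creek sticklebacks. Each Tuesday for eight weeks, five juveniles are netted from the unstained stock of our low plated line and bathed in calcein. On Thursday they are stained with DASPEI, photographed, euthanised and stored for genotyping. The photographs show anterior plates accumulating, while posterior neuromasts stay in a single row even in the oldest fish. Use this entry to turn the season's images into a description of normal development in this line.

Most people would arrange the images by stage and read the pattern as it stands, and that is correct here. Sparse late labelling becomes suspect when the same stickleback has had DASPEI repeatedly, which reportedly makes staining unreliable. Our fish are euthanised after one session, so even the oldest was stained only once.

1. Keep all eight weeks of images, because none follows an earlier DASPEI exposure.
2. Sort fish by plate count, including calcified slivers, because body size at plate onset varies.
3. Trace the midline through plate ridges or neighbouring neuromasts, because the horizontal myoseptum lies below it near the pectoral fin.
4. Tabulate plated and bare segments against absent, midline-only and off-midline neuromasts, so that the two features can be compared.
5. Report the single posterior row as observed, since low plated populations generally retain it. State that the sequence is inferred across individuals.

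Reports about restaining are limited and inconsistent between labs. If you ever reuse fish, first test the full schedule against equally developed siblings stained once.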